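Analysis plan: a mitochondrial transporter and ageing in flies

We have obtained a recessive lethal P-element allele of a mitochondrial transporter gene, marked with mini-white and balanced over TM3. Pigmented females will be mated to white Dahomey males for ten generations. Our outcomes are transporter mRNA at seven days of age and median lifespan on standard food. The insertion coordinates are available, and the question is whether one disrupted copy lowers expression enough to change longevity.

1. Separate every eye shade as soon as it appears, and discard none before genotyping. Inspect each generation within one sex and age group, and found lines from single females, always including the lightest. A balancer can hold an undocumented insertion together with ours, and recombination in females releases it. If ours makes less pigment, selecting red eyes will remove it, while combining all coloured flies will mix genotypes in the survival cohorts.

2. Extract DNA from founders once they have progeny. Run three reactions: transposon to flanking gene, transposon alone, and an unrelated genomic locus. Include the balanced stock and white Dahomey as controls.

3. Assign identity from the first reaction. A line with transposon sequence but no junction carries an element somewhere else. Failure to produce homozygotes will not count as confirmation, because that element may be lethal too. If all lines lack the junction, begin again from the balanced stock.

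4. Keep backcrossing positive lines until their pigmented offspring form a single class, since a positive founder could have both elements. Repeat the PCR on the final line.

5. Quantify mRNA in heterozygotes and white-eyed siblings, starting with six biological replicates each. Halving is not an acceptance criterion. Because ΔΔCt = −log2(expression ratio), a plausible ratio of 0.75 shifts the result by only about 0.4 cycles. Unchanged or higher expression will trigger a review of the shade selected and its genotype, as a line without the allele can still differ from wild type.

6. Compare the lifespan of verified carriers with that of their wild-type siblings, separately by sex. Any line with only the other insertion will serve as a further control.

These safeguards derive from one stock, and neither the frequency of extra insertions nor the correct shade here is known. We will claim a single insertion only after copy-number measurement or mapping, because close linkage or matching colours would defeat sorting.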